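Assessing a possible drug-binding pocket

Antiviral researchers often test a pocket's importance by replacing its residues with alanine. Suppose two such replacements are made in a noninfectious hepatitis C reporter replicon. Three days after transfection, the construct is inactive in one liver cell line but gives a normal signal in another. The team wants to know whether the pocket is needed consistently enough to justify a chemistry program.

A normal signal counts against the pocket only if the replicating RNA is still mutant. Wildtype sequence, arising through reversion or trace contamination, can overtake it in one line and hide a need that both lines share. Before judging the target, sequence DNase-treated input and RNA collected daily from the active line. Track the wildtype peak's share of total peak height at each edited base. An increase shows that the substitutions are costly there too. Accept tolerance only with an unchanged full-length sequence and normal early kinetics.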